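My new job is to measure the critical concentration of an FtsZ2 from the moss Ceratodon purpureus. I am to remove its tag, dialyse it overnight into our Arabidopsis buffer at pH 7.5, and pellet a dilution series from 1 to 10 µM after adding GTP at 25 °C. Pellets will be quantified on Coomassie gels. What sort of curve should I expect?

The solution I am using was worked out for a different protein. That is always a gamble, because conserved activity says little about what keeps a molecule dissolved, and a centrifuge collects precipitate along with polymer.

If this FtsZ aggregates, I could get a handsome rising line that has nothing to do with assembly. Pellets at the lowest concentrations would lead me to report too low a threshold.

I have a specific reason to wonder. Recombinant FtsZ1-2 and FtsZ2-1 from another moss, Physcomitrella, aggregate at neutral pH and at higher salt, so Arabidopsis or stromal recipes serve them badly. They assemble with GTP in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. With the cause unknown, I can only suspect the same of Ceratodon.

Before dialysing the batch, I will exchange one aliquot into our buffer and another into that glycine buffer, adjusted with KOH. I will spin both without GTP and measure what remains dissolved. The series goes ahead only in a buffer where the protein stays soluble until GTP is added.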